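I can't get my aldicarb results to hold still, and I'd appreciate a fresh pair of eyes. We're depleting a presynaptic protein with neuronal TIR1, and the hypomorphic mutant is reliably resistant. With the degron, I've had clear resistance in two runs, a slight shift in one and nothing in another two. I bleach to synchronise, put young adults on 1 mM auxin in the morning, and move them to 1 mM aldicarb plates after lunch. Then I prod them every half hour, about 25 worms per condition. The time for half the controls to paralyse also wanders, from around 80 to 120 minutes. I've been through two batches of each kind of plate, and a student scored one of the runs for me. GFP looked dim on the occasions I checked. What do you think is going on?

My best bet is that you're testing too soon, compounded by assay drift. A few hours may leave enough protein at synapses, and dim GFP could still be plenty. Behaviour can also lag protein loss by hours, though less so if your protein acts directly in release. Near that onset, a longer lunch could change the result. Try auxin for 24 hours from L4, and include it in the aldicarb plates.

The wandering controls suggest differences in plates, age or scoring. Use one aldicarb batch, dried equally, with picked L4s aged at 20°C. Score blind every 15 minutes with a fixed prodding rule.

Compare vehicle with 4, 10 and 24 hours on three days, staggering starts so ages match at testing. Include the hypomorph and TIR1-only worms on auxin, measuring nerve cord GFP each time. If the hypomorph's resistance wavers, fix the assay. If resistance tracks or trails GFP loss, use a time at which it has levelled off. If GFP persists, try fresh 4 mM auxin or treatment from hatching.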